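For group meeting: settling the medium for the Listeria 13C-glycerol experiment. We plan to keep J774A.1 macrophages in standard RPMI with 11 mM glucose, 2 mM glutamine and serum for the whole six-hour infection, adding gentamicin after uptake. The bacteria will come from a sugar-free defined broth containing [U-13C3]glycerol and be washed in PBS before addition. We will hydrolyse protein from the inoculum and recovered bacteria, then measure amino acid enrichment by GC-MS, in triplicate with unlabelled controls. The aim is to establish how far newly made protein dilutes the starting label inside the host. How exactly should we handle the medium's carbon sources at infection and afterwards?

The label enters with the bacteria, and the measurement is its dilution by new protein. Unlabelled glucose, glutamine and serum therefore supply the chase. They would compete with a tracer fed during infection, but here their contribution is exactly what I want to see.

Could labelled glycerol carry over and prolong the pulse? Even starting from tens of millimolar, a couple of washes and dilution into the culture should leave micromolar amounts at most, against 11 mM glucose. Internal metabolite pools are small beside bacterial protein and should turn over early. Could the medium run out? A million macrophages consuming a few tenths of a micromole of glucose per hour would use only a modest part of the 11 micromoles in each millilitre over six hours, so feeding is unnecessary.

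Glucose can dampen Listeria virulence gene expression, but this inoculum grows on glycerol, meets the medium only briefly before uptake, and then lives on what the host cell supplies. With doubling times around an hour and some lag, I expect perhaps three to five doublings, leaving roughly 3 to 12 percent of the starting enrichment. That should be measurable in well labelled amino acids such as alanine, and the inoculum sample accounts for those that began poorly labelled.

Host protein could mimic dilution, since a macrophage contains roughly a thousand times the protein of one bacterium. That concerns recovery, and I would gauge it by mixing labelled inoculum with uninfected cell lysate and immediately taking it through the same isolation.

I am confident the medium can stay as planned. Keep ordinary RPMI with 11 mM glucose, 2 mM glutamine and the same serum during uptake and after adding gentamicin, with no added glycerol and no carbon source withdrawn.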